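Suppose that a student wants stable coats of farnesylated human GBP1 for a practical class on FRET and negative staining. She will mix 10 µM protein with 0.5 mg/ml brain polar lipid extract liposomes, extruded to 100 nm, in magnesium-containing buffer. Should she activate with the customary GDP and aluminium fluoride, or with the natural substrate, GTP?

Holding a self-assembling protein switched on raises the question of where it will accumulate. Given an unfavourable membrane, it may bury its anchors in its own polymers. GBP1 can do this beside Folch fraction I, leaving free discs and stacks that pass for coated membranes. Extra phosphatidylserine or PI(4,5)P2 doesn't restore binding, although 25% cholesterol does, for reasons unknown.

Her vesicles, however, are made of polar extract, which supports stable coats at these concentrations. She has no cause to alter the lipid or abandon the customary activator, and GTP would give only transient assembly.

She should add 200 µM GDP, 300 µM AlCl3 and 10 mM NaF for 10–15 minutes at room temperature. Results vary among laboratories, but the class's own measurements will check her batch, which should show rising FRET and fringed vesicles.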